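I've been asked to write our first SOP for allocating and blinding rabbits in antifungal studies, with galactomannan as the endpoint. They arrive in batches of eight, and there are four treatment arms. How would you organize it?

Treat each batch as a randomized block, with two rabbits per arm, and write the SOP in working order:

- Assay galactomannan during acclimatization and within a day before inoculation, reading results before randomizing. Some healthy rabbits stay strongly positive and mimic treatment failures.
- Enroll using preset health criteria and a galactomannan cutoff such as 0.5. Replace confirmed positives with screened reserves, letting early batches show how many you need.
- Have an independent person randomize by computer, assigning one of the four heavier and one of the four lighter rabbits to each arm. Randomize cage positions and procedure order too.
- Have that person prepare matching syringes labeled by animal, since arm letters reveal groupings. If treatments look different, use a separate doser.
- Blind everyone judging humane endpoints, with sealed individual codes for veterinary emergencies.
- Code sera, keep each rabbit's postinoculation series on one plate, and balance arms across plates.
- Predefine how deaths and replacements are handled, lock the data before unblinding, and include batch in the analysis.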